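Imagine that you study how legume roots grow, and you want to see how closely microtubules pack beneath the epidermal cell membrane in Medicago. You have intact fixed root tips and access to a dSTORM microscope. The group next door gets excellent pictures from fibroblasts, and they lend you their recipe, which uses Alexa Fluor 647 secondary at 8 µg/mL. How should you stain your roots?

You should probably use about a hundredth as much secondary. That sounds wrong, because sampling theory tells us to label densely. But a label only helps if you can locate it. A fibroblast lies flat on the glass, within reach of TIRF. A root cell sits behind a wall, so you illuminate deeper and light up dye outside the focal plane. And because some dyes are always on, crowded filaments produce spots that merge. You can have a brilliant specimen and reconstruct nothing.

So leave the primary at about 1 µg/mL, and prepare roots with 0.02, 0.04, 0.1 and 0.4 µg/mL secondary. Image each just below the critical angle, and estimate localization precision with the background included. If you see haze and colliding blinks, go lower. If clean blinks trace broken lines, you have gone too far or damaged the sample. Take the most precise condition that keeps the lines whole, likely around 0.04-0.1 µg/mL.

That range rests on limited Arabidopsis evidence, and results elsewhere are uneven. Let your own Medicago dilutions decide.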